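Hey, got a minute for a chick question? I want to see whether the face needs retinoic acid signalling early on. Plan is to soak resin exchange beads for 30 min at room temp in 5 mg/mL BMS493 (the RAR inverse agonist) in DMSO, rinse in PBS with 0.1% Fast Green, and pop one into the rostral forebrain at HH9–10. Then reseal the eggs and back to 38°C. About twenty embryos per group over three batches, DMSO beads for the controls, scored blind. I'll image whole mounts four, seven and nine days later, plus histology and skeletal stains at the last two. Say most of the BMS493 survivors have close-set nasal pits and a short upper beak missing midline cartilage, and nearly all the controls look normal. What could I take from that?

The thing that catches my eye is where the bead sits. At HH9–10 the rostral forebrain is tiny, and it goes on to supply signals that pattern the upper face, so a wound, a lump of resin or a little DMSO there could conceivably give you midline defects. But your controls get the same surgery, bead and solvent, and nearly all of them look normal. For handling to explain the difference, you'd have to injure the drug embryos consistently and spare the controls across three batches. With about twenty per group and blind scoring, most affected versus hardly any is convincing, so I'd put it down to the BMS493.

You could take it that locally suppressing RAR signalling from HH9–10 disrupts development of the facial midline and upper beak, which supports an early need for retinoic acid signalling in the rostral head. The features fit together nicely. The frontonasal mass lies between the nasal pits and builds the middle of the upper beak, including the prenasal cartilage. If it fails to grow, the pits sit close together at your first time point, and the beak is short and missing that cartilage at the later two. It's also what you'd expect from retinoic acid's role in maintaining FGF8 and SHH in the forebrain and facial ectoderm.

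I'd run it as planned, and report the numbers implanted, surviving and affected in each group.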